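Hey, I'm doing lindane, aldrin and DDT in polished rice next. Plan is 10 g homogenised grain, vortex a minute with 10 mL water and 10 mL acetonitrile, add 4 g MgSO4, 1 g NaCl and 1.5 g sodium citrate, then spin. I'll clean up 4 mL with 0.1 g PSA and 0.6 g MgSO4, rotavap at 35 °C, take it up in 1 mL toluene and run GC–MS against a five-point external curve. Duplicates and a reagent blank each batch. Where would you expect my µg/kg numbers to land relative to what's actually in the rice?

Let's follow a pesticide molecule out of the grain. It starts among starch and a little lipid, then meets water, which swells the particles, and acetonitrile, which dissolves it readily. A minute is brief, but finely ground polished rice offers short diffusion paths. When the salts arrive, the tube warms and the phases separate. All three compounds strongly prefer acetonitrile to brine, and there is too little fat to hold much back. They tolerate the brief warmth and the wait in the centrifuge.

Next our molecule meets PSA, which retains fatty acids and sugars. It has no acidic group and little to hydrogen-bond with, so it stays dissolved. Lindane and DDT can degrade in base, but minutes with this much sorbent should cost little. In the rotavap at 35 °C, it stays put while solvent remains. If we leave a dry film under vacuum, lindane and aldrin begin to escape. To seriously understate residues we would need to lose about a third or more, whereas stopping promptly should keep total losses to roughly 5–20%.

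Finally it enters the hot inlet. Rice co-extractives can cover active sites and let more through than from a solvent standard, while a dirty liner can convert some DDT to DDD or DDE. For these nonpolar compounds in a cleaned extract and a maintained inlet, we would expect modest shifts, with DDT the least predictable. Most molecules reach the detector intact.

So we should land close to the real content, roughly 80–110% of it, for residues above the quantification limit. The final millilitre represents 4 g of rice, so we divide ng/mL by four to get µg/kg. We should stop evaporating just short of dryness, and a spiked rice sample will confirm the recovery, which the reagent blank cannot measure.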